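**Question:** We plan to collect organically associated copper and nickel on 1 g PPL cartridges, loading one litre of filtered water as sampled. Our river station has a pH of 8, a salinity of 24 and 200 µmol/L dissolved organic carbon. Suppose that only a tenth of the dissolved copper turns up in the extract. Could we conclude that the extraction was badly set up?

**Best answer:** Overloading is the usual suspect, but 0.2 mmol of carbon is well within your cartridge's capacity.

More relevant is that you keep only what sticks, and any such step undercounts a target that sticks poorly. In fresh water at pH 8, charged ligands carry metal through PPL, and acidifying to pH 2 roughly doubles the copper and nickel collected. For that to help you, the gain in retention would have to exceed the loss from complexes broken by acid. At salinities of about 17 and above, it doesn't for these two metals, and yours is 24.

So no, a tenth wouldn't indicate a bad setup. Load at natural pH as planned, and report the metal extractable by PPL at that pH.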